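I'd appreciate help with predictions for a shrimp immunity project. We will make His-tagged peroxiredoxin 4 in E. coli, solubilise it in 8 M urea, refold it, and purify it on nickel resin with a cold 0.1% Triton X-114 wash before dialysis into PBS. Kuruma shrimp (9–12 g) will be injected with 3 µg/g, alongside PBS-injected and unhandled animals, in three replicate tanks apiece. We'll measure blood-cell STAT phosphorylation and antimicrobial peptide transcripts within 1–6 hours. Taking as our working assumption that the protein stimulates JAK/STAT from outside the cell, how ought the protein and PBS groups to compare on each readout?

A protein made in E. coli can carry endotoxin, which can itself induce shrimp antimicrobial peptides and would be absent from the PBS injection. Your cold Triton X-114 wash addresses this directly, typically removing around 99% or more while the protein stays on the resin. At roughly 30 µg of protein per animal, the remainder should be far below the microgram amounts of LPS usually injected to stimulate shrimp. It is unlikely to alter the comparison.

On your working assumption, the protein group should exceed the PBS group on both readouts.

STAT phosphorylation should rise first, because extracellular signalling needs only to activate proteins already present. Expect a higher ratio of phosphorylated to total STAT in haemocytes at your early samples, roughly 1–3 hours, possibly easing by 6 hours. Total STAT should change little at first.

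Transcripts for STAT-responsive antimicrobial peptides should follow, with the clearest separation from PBS probably at roughly 3–6 hours. Peptides controlled mainly by Toll or IMD need not rise, and the fold changes cannot be predicted from the design.

PBS-injected shrimp should stay near baseline, perhaps slightly above unhandled animals because of handling and the needle wound. Both injected groups share that disturbance, so protein versus PBS at each matched time is the comparison to test, with the three tanks per group as your replicates.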